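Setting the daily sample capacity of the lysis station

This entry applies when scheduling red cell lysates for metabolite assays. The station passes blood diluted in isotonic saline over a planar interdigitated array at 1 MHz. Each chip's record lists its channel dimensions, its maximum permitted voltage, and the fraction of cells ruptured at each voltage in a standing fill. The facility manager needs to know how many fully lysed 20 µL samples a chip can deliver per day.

The customary shortcut takes a voltage from the chip record and assumes any pump rate will do. However, standing cells are driven by negative dielectrophoresis onto the sheltered electrode centres, whereas pumped cells cross the strong-field edges. The record can therefore condemn a good chip, and it cannot establish throughput.

1. Establish steady flow at 1–2 mm/s and see cells exit unpowered, so that their later absence means something.
2. Apply maximum voltage while pumping and wait several transit times, because fluid near walls moves slowly.
3. Require a populated inlet, an empty outlet and no accumulation, since trapping also empties the outlet.
4. Switch off, confirm that cells return, and cool the chip. Reject runs nearing 50 °C, because heat also damages cells.
5. Reduce by 1 V until cells survive, and repeat at higher speeds, because the minimum rises with speed.
6. Choose the fastest speed that clears within the voltage limit, and count the effluent to catch missed survivors.
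7. Multiply speed by cross-section and daily collection time, excluding clearing and cooling periods. Divide by 20 µL to obtain capacity.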